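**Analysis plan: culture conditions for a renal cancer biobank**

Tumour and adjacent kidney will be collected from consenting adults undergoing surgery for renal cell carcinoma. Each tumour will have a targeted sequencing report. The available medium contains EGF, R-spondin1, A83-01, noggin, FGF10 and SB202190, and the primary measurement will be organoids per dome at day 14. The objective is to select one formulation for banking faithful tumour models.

Both tissues will be seeded at equal density in complete medium and every single-factor omission. For each sample, we will calculate R = count without factor / count in complete medium.

Factors with tumour R near one will be removed, prioritising those with reduced normal R. Maximising tumour-culture counts alone could reward normal overgrowth, and genotype will not guide selection because it predicts dependence unreliably.

We expect to retain EGF, which tumours generally require, and exclude A83-01 and R-spondin1, which support normal epithelium. Because protection in mixed cultures is unquantified, we will monitor mutant allele fractions across passages.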